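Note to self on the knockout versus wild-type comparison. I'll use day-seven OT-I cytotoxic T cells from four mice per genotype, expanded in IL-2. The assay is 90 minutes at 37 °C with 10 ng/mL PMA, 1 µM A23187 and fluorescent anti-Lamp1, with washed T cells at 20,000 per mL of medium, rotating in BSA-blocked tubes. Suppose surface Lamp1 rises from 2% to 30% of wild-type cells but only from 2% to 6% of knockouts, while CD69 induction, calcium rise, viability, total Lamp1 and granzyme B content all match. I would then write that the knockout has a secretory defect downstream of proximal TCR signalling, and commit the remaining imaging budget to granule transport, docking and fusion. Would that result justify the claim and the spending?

Your signal is antibody that gains access to the luminal part of Lamp1, so let me consider what else could separate 30% from 6%. Leaky cells would admit antibody without secreting, but viability matches. Nonspecific uptake or constitutive surface Lamp1 is a poor explanation when both genotypes start at 2%. The knockout could fuse granules normally and stain weakly if it had less Lamp1, but total Lamp1 matches, and matching granzyme B argues against poorly differentiated or depleted cells. Could it retrieve Lamp1 too quickly to be seen? The antibody is present throughout, so even briefly exposed molecules can be labelled and carry their fluorescence inside.

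Next I wonder whether the cells receive the same stimulus. PMA and A23187 bypass the receptor and its proximal kinases, and the matching calcium rise and CD69 induction indicate that both drugs work in the knockout. An adhesion defect could matter if the cells were stimulating one another or spreading on plastic, but at 20,000 per mL, rotating in blocked tubes, they have little opportunity for either. With four mice per genotype, a consistent rise of 28 percentage points against 4 is also hard to attribute to preparation noise.

Lamp1 could conceivably be present in normal amounts but in the wrong compartment. Nothing here points to that, and granule imaging is where it would emerge anyway, so it is no reason to delay. Your wording also holds whether or not proximal signalling is entirely normal, because it claims only that a defect exists downstream. The assay cannot distinguish transport from docking or fusion, which is exactly what the imaging is for.

Yes, I am confident that this result would justify both the claim and the spending. Write it as you propose and commit the imaging budget.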